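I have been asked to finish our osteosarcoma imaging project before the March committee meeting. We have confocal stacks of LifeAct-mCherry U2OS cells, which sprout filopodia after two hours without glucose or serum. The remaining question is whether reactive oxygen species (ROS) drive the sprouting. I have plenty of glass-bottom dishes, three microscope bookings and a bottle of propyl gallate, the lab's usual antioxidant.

My instinct is to add the antioxidant and look for fewer filopodia, but I need to ask what it produces. At 20 µM, propyl gallate raises counts in starved U2OS cells. It probably mimics superoxide dismutase, turning superoxide outside the cell into H₂O₂, which enters and signals. I could reject ROS because I had supplied more of the signal.

So my main comparison must be two hours of starvation with and without 60 µg/mL catalase, which destroys H₂O₂ in the medium. From each session's mean counts, I will calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

I also need fed cells with and without 0.2 mM H₂O₂ for two hours. Propyl gallate goes on fed cells, starved cells and starved cells with catalase, with ethanol matched throughout. I will score length separately.

If catalase suppresses sprouting and peroxide reproduces it, I can argue for H₂O₂, more firmly if catalase cancels the enhancement. If catalase does nothing, intracellular ROS remain possible. Evidence for the enhancement is limited, so I will measure its size myself.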